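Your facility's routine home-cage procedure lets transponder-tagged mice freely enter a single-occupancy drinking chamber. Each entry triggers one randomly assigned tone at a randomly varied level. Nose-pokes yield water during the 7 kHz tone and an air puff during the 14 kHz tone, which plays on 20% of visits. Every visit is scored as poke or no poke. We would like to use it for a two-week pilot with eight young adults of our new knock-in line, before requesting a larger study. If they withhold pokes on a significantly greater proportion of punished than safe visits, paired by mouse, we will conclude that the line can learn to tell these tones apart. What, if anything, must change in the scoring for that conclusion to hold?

The conclusion requires that a difference in poking arise from the tones, so the issue is whether anything else during a visit could reveal its type or distort its score.

At entry, the mouse cannot know which tone will play, because assignment is random. Thirst, time of day and wariness after a recent puff therefore affect both visit types alike. The transponder assigns the visit to the right animal, and single occupancy prevents a companion from poking on its behalf.

Once the tone starts, the mouse might use loudness, particularly if the knock-in alters sensitivity at one frequency. Randomly varying the level makes that an unreliable cue. An untrained reaction to one tone might also contribute, but it would itself require distinguishing the sounds, which is the capacity the pilot needs to establish.

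The more serious possibility comes at the poke, since a mouse could sample the outcome and stop after receiving a puff. That would produce fewer pokes or shorter stays on punished visits even in a deaf animal. Here, however, the score is simply poke or no poke, and it is fixed by the first poke, before water or air arrives. A mouse using that strategy would score as poking on both visit types. General timidity or poor motivation would likewise lower both proportions together, and because every visit counts, quick departures are not selectively lost.

In the analysis, using proportions accommodates the 20% share of punished visits, and pairing by mouse uses the correct independent unit. Eight animals can reveal a consistent effect, as all eight differing in the same direction would give a two-sided sign-test probability of about 0.008.

Nothing in the scoring needs to change, and the pilot should proceed as proposed.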